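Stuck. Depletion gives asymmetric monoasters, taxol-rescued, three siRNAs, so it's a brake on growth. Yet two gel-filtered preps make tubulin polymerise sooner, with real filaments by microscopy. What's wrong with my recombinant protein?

Probably nothing is wrong with it. Two gel-filtered preps making real filaments suggest that it promotes assembly, and the weaker link is the inference that it's a brake. Asymmetric monoasters can follow loss of either a promoter or a brake, and taxol rescue doesn't distinguish them. Three siRNAs only support specificity. How often the asters mislead is unclear and may vary between systems, so check the direction in your cells.

I'd consider these explanations, in this order:

- It is a nucleator or stabiliser. Losing it could unbalance the aster directly, or leave fewer microtubules and more free tubulin, so the remaining ends grow faster. Look for fewer comets and less polymer after depletion.
- It does both jobs. A shorter lag mainly reports nucleation, and a protein can help nucleation and suppress catastrophe while slowing elongation, as CLASPs can. Bulk turbidity won't separate these.
- It behaves differently outside the cell. Basic proteins and tags can promote assembly nonspecifically at micromolar levels in low salt, and mitotic phosphorylation or a partner may be missing. Cleave the tag, titrate towards the cellular concentration and add 50 to 100 mM KCl, with exactly matched buffer controls. If activity appears only at high doses in low salt, try protein from insect or mammalian cells.

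The quickest check is regrowth. Ice control and depleted cells for an hour, add warm medium and fix a time course, including time zero because cold-resistant remnants speed recovery. Measure prometaphase spindle volume from z-stacks. Slower recovery after depletion, together with your biochemistry, would make it an assembly promoter.

For plus-end speed, track EB3 in depleted and control monoasters. Image every second at 37 °C, in about 10 to 15 cells per condition over three experiments, and record comet number and lifetime as well as speed. Faster comets with normal numbers and polymer would support a brake, whereas fewer comets or less polymer would favour a nucleator or stabiliser.

Then measure single microtubules by TIRF, using GMPCPP seeds, about 10 µM tubulin and 10 to 500 nM protein. Score growth rate, catastrophes and unseeded filaments separately. Without TIRF, fix diluted assembly reactions at an early time and count filaments, since many short ones indicate nucleation.

Keep both preps, and describe the protein as a regulator of assembly until the cellular and biochemical results agree.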